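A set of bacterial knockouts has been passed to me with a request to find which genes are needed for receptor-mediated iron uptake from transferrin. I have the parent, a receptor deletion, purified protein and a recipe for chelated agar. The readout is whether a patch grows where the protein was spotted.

First I must raise the chelator until the receptor deletion stops growing on transferrin while the parent still thrives. Stopping as soon as the lawn disappears can leave other transporters able to feed the patch, probably with iron the protein releases, so required genes would seem unnecessary. I will map the whole span that separates those two strains and assay every knockout at its bottom and top, with both controls present. A defect seen only at the top points toward a helper gene, and I will not call that gene essential.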